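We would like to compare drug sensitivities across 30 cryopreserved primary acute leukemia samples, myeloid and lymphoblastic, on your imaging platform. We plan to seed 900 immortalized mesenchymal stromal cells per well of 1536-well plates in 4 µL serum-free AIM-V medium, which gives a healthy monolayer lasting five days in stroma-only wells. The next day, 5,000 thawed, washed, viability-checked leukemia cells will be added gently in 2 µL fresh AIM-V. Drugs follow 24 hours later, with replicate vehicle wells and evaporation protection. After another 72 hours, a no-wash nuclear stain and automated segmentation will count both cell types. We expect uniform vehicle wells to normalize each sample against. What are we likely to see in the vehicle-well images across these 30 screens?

If the vehicle wells behave as hoped, I should see an even stromal sheet with countable leukemia nuclei on top in all 30 screens. The evidence for that is a five-day monolayer, which just covers the schedule, but it comes from stroma alone. I would get the same reassuring result if the stroma were barely coping without serum and failed once patient cells arrived.

Handling seems an unlikely problem, given gentle addition, washed cells, evaporation protection and no-wash staining. Crowding also looks tolerable, since 5,000 cells of 10 µm diameter cover about 0.4 mm² of a roughly 2 mm² floor.

The shared medium worries me more. Adding the blasts raises cell number more than sixfold while volume rises only by half, leaving about a million cells per mL unfed for four days. Quiet samples may cost the stroma little, but active ones could deplete nutrients and acidify the well. Blasts can also release proteases and inflammatory cytokines, with no serum to supply protease inhibitors or attachment proteins. Checking viability excludes none of this, and the most vigorous samples may be the most damaging.

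Would replicates protect me? Every vehicle well from one patient could lose its stroma alike and still give tight counts. A drug that killed those blasts might then spare the stroma, so treated and control wells would differ in support as well as drug exposure.

I therefore expect sample-dependent images, with intact monolayers in some screens and thinned, retracted or detached stroma in others, accompanied by clumped or dying blasts that segment poorly. I cannot predict the proportion, though I suspect myeloid samples more. I would first run vehicle-only cocultures of all 30 for the full schedule beside stroma-only wells, and screen under these conditions only the samples that preserve the monolayer.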